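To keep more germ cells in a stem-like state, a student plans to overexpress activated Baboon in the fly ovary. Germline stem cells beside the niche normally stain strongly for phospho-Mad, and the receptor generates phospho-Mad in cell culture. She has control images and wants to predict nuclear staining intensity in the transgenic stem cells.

Suppose native signal is proportional to available Punt, the partner that Baboon shares with Thickveins. Controls then read kP, where P is the Punt pool and k reflects BMP stimulation. If Baboon captures an amount C and produces signal A, intensity becomes k(P − C) + A.

Staining therefore falls whenever kC exceeds A. Unstimulated cultures, with k near zero, hide that cost. Estimate loss beside the niche and gain farther away. Test this tentative model by overexpressing Punt, alone and with Baboon. Recovery fits titration, although Punt could also increase A.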